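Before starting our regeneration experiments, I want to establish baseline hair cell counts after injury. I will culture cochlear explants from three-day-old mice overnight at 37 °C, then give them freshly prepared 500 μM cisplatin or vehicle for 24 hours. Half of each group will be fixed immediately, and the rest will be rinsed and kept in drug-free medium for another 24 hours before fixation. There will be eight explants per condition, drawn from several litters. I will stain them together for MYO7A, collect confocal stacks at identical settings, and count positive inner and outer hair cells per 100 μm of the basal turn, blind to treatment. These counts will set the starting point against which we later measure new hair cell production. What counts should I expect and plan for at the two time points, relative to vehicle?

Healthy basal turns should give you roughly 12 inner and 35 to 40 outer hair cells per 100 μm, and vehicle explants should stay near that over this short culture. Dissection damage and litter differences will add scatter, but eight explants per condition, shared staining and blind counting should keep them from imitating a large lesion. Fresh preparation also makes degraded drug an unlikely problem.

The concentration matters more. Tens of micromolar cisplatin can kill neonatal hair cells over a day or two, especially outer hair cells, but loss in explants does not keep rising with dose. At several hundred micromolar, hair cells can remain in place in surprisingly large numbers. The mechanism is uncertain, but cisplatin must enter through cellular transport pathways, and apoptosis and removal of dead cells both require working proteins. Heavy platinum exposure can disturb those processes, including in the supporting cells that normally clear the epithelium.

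Cells that stay in place will only enter your count if they still stain, however. Limited experimental evidence from these cultures points to something that the dose alone would not tell you: a day in 500 μM leaves MYO7A barely detectable in hair cells that are otherwise intact, and another day without drug restores it almost fully. Cisplatin probably blocks synthesis of the protein, though that explanation is not established.

I would therefore expect very low counts immediately after treatment, rising nearly to vehicle after washout, with no new cells involved. Whether those cells survive beyond that day is unknown. Using the first count as your starting point would risk crediting regeneration with almost an entire epithelium.

Score survival from phalloidin-labelled bundles or cuticular plates above intact nuclei, and record MYO7A separately. The two counts should agree in vehicle explants, and a gap after cisplatin will reveal marker loss. Since 500 μM is likely to remove few hair cells, pilot about 100 μM with the same scoring, and start the regeneration work only once you can see empty positions in the rows.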